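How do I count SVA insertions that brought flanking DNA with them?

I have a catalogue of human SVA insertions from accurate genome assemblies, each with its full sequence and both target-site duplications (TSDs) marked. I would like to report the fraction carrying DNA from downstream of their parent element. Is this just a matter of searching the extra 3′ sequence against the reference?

That search alone will undercount, especially with a 30 bp minimum and a unique-hit rule. Real transductions can be about 9 bp, often just the parent's own TSD. Align insertions with short extras to candidate parents plus flanks, and accept bases matching what immediately follows the parent's tail, beginning with its TSD. False-positive rates are unknown, so test unrelated SVA flanks and report totals with and without short calls. When longer segments hit several loci, find the origin by excluding hits followed by poly(A) or sharing a TSD pair with an SVA. Those are probably transduced copies themselves.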